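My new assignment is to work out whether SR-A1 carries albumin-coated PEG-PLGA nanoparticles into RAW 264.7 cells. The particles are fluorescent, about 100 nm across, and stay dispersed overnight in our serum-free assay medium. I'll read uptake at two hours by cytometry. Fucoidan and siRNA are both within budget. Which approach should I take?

Aggregation is the obvious fear, but particles that stay dispersed overnight will last two hours. The subtler issue is that a competition assay would equate a chemical's total effect with one target's role, although any additional action lands in the same number. Peroxide overstates the effect of linking two cysteines in a channel because it also inhibits through an unpaired one, possibly by irreversible oxidation.

With fucoidan, I'd risk missing the receptor instead. At saturation, in these cells without serum, it drives up uptake of bare PEGylated polymersomes, by no known mechanism. My particles differ, so I need to check whether a similar rise obscures blockade.

I'll run a fucoidan series reaching 2.5 mg/mL, with 30-minute pretreatments of washed cells, on bare as well as coated particles. I'll express each background-subtracted median relative to vehicle, and read the coated change against the bare change. Opposite movements, bare up and coated down, would support recognition, and siRNA will then test whether the receptor is SR-A1.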